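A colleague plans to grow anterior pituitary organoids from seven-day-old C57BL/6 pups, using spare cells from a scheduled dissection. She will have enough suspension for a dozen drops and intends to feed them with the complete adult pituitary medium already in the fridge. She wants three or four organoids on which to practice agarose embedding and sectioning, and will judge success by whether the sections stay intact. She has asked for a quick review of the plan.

Day-seven pituitary cells do form fewer primary organoids in complete adult medium than in a reduced recipe that keeps RSPO1, EGF, SB202190 and cholera toxin. This matters when neonatal material is limiting or when the count is the result. In a comparison with adults, whose yield does not detectably shift, it can conceal much of the age difference, and both ages should then be grown in both media.

Here the requirement is three or four organoids for cutting practice. Complete medium does produce neonatal organoids, she has a dozen drops to pick from, and no conclusion rests on how many grow. Mixing another medium would add work without improving her sections.

She can follow the routine procedure.

1. She should confirm that the bottle is in date and fully supplemented. RSPO1, EGF, SB202190 and cholera toxin all need to be present, since leaving out any one largely prevents neonatal organoids from forming.

2. She should count viable cells and plate them as usual. A serviceable setup is 10,000 cells in each 30 µl drop of 70% Matrigel, with 10 µM Y-27632 added at seeding.

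3. She should feed on the normal schedule until several intact organoids are large enough to handle.

4. She should release them gently from the matrix in the cold, taking spares if available, then fix, embed and section them.

5. She should record the medium, fixation time and section thickness, so that she can repeat whatever works.

There is no need for an adult group or a SOX2 count. The plan is approved with the complete medium she already has.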